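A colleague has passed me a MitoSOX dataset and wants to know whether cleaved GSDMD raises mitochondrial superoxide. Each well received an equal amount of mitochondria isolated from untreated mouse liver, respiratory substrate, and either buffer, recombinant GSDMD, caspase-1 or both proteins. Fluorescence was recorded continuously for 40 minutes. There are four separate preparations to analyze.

Could GSDMD be removing the material I am measuring? In macrophage cultures it can, because pyroptotic cells rupture and drop out of the reading. There I would compare wells with and without 5 mM glycine and check for matched LDH release. These wells hold equal amounts of isolated mitochondria, however, with no plasma membrane for glycine to protect and nothing washed away. I will simply subtract blanks, fit the initial slopes, and compare the combined proteins against each control, pairing by preparation.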